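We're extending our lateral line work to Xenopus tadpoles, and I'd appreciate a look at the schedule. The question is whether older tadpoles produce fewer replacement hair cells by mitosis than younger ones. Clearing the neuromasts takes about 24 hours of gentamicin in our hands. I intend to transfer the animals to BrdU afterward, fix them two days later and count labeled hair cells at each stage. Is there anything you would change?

I would move the BrdU forward so that it goes in with the gentamicin. Hair cells dying early in that long bath may trigger DNA replication hours before the transfer. Any precursor already finished by then gives unlabeled offspring. If your younger tadpoles respond faster, they could even appear to be the poorer regenerators.

For each stage, keep one group in drug plus BrdU for 24 hours and another in BrdU only. Rinse both, fix a subset to count remaining hair cells, and leave the rest in unsupplemented rearing medium for two days. Score labeled hair cells in corresponding neuromasts, treating each tadpole as one observation. Also calculate net replacement as the final hair cell count minus the group's average at the rinse.

I'm extrapolating from sparse zebrafish evidence, and frogs may respond more slowly. Start with a small trial at both stages, labeling during the drug, after it or throughout. Compare ages only with a window that shows a clear injury-induced increase and covers the response at each stage.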